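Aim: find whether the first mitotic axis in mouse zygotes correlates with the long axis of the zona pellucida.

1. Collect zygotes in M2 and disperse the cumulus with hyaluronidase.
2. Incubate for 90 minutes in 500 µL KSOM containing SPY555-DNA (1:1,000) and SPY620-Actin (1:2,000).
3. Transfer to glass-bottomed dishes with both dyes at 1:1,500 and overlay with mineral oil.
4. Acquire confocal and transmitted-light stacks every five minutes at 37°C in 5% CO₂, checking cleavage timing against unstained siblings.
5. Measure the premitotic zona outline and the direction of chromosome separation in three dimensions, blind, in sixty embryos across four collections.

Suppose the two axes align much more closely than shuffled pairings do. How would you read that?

We first need both axes to be measurable. The zona is roughly 100 µm across, so a difference of five percent between diameters gives about 5 µm, which a fitted outline should resolve. Nearly spherical zonas will give noisy directions, but that mostly weakens an association. Chromosomes separate by tens of micrometres over roughly ten to twenty minutes, so five-minute stacks should capture their direction before much rotation occurs.

Could geometry manufacture agreement? Embryos may settle with their long axes horizontal, and refractive mismatch may stretch or compress both measurements along the optical axis. However, shuffled pairs retain those shared directional preferences. A bias common to the dishes would improve their alignment too, and would struggle to explain a large advantage for the true pairs. Measuring the zona before mitosis also prevents anaphase elongation from supplying both axes.

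Then we consider the dyes. Some could partition into the oil, but the embryos are preloaded and the imaging medium supplies more. Their own uptake should hardly deplete it, since each occupies roughly 0.2 nL in microlitres of medium. Fading would cost us measurable divisions rather than point them along the zona. The actin probe could stabilise filaments, and illumination could stress the cells, but the dilutions are modest and cleavage timing is checked against unstained siblings. Normal timing cannot exclude subtle effects on spindle positioning, though nothing here suggests they would create a strong alignment.

Finally, the zona may shape the cell, whose shape then guides the spindle, or both axes may reflect an earlier asymmetry. Either route would still be the correlation we set out to test.

I would go ahead as planned and, with fairly high confidence, read the result as a real association between the zona's long axis and the first mitotic axis under these culture conditions. The risk of an artefact looks low, and the cause of the alignment remains open.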